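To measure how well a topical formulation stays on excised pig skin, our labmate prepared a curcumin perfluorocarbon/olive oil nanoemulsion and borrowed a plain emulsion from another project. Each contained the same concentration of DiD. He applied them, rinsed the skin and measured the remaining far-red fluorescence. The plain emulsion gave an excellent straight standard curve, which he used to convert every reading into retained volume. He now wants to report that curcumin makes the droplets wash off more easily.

The conclusion is premature, because the shared curve assumes equal fluorescence per droplet. Curcumin can depress DiD emission when the two occupy the same oil layer, even though it absorbs some 200 nm away. His curve would then underestimate retention of the loaded product, creating the very difference he reports.

He should replace the borrowed control with one made using the same oil content, cosolvent and processing, since oil level itself alters DiD brightness. He should also make a pair with DiR, which seems to keep its brightness beside curcumin despite closely resembling DiD. Support for that preference is slim and does not extend to skin, so both pairs need measuring.

After resuspension, he should read triplicates from neat to 1:16 in twofold water steps, holding gain constant and using 644/665 nm for DiD and 750/780 nm for DiR. At each step, he should divide the blank-subtracted loaded signal by the blank-subtracted plain signal. A ratio of 1, within the scatter of independent batches, supports that reporter. Any other result calls for a separate curve for each formulation.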